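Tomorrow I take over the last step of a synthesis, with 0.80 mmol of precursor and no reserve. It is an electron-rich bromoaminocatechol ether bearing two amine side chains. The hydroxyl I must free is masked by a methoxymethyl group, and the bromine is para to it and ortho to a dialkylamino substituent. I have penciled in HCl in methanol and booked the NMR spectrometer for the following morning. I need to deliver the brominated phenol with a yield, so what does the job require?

The standard treatment is the methanolic HCl I penciled in, and it would cost me bromine. On this particular ring it yields the desired phenol mixed with a debrominated version and a chlorinated one. I could easily overlook the latter by proton NMR, since its aromatic signals split just as the bromide's do.

I need HBr, which I can make in the flask. I will take up the precursor in about 8 mL of methanol and chill it to −60 °C. Then I will add 3.2 mmol of acetyl bromide, which is 4 equivalents or roughly 0.24 mL, going dropwise because the reaction with methanol releases heat. The mixture gets half an hour in the cold bath and 12 hours at room temperature before I remove the volatiles under vacuum.

That route gives this product in around 95% purity or higher, without guaranteeing that every last trace keeps its bromine. It comes out as a trihydrobromide, so using the free-base weight would inflate my yield. I will order elemental analysis and calculate from the salt composition it shows.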